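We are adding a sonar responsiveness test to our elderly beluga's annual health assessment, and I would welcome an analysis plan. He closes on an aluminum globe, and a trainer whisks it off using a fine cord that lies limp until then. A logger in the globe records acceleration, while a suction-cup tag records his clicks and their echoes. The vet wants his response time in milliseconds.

Let the logger tell you how vigorously the trainer pulled, and let the tag tell you when the globe began receding. Taking up limp cord rotates the globe with hardly any acoustic effect, so timing from the logger could add around a tenth of a second and make a healthy whale look slow.

Display successive echoes as an image of range against time. Select approaches where the globe's distance falls and then climbs sharply, and mark the bottom of that V as zero. Count from there to his change in click rate.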